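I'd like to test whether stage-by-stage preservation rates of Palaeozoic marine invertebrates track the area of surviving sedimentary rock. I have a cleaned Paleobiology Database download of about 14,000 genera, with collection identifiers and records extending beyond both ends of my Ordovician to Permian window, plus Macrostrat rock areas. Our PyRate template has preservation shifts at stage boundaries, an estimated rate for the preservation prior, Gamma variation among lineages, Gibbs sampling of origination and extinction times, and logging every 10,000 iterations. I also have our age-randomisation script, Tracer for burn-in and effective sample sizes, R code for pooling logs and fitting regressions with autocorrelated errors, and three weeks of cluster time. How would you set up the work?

The stage rates are your response variable, so I would first ask whether anything in this workflow would notice if they were wrong. Burn-in and effective sample sizes judge each chain separately. If chains stalled in different places, each could pass, and the pooled spread would be mistaken for uncertainty in fossil ages.

That argues for comparing runs, but it does not identify a troublesome setting. That part comes from limited experimental evidence on PyRate: with thousands of genera, Gamma variation plus Gibbs sampling sometimes produces steady traces whose preservation rates differ widely between replicates, probably through poor mixing.

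You need Gibbs sampling at this scale, so switch off -mG and acknowledge that lineage differences go unmodelled. Keep the other settings and the flanking records, and run ten age-randomised datasets to effective sample sizes above 200. Compare their rates in every stage, rerunning any discordant dataset independently on identical ages. Once convergence is supported, pool the draws and fit your autocorrelated regression against rock area within the window.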